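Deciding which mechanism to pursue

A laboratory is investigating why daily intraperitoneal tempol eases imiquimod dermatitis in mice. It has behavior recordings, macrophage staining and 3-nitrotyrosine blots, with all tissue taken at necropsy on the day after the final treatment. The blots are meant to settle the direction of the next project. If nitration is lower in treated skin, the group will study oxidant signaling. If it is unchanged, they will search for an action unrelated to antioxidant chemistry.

These samples cannot support that choice. Tempol suppresses skin 3-nitrotyrosine within 30 minutes, but a day later the signal has regained its diseased level, even while macrophage influx and discomfort are reduced. An unchanged blot is thus expected even when the antioxidant has acted. Rapid replacement of nitrated proteins after the drug clears is a possible, untested explanation.

Base the decision on skin harvested half an hour after a dose.

1. Treat a new cohort, including healthy, diseased vehicle and diseased tempol groups. Euthanize 30 minutes after the last scheduled injection. A dedicated cohort protects behavioral and other readouts from acute drug effects. If animals must be shared, measure thickness first and add an endpoint injection.
2. Keep the vehicle schedule and the time since imiquimod identical across groups. Inject in a staggered order, and excise and snap-freeze each sample without delay.
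3. Run parallel tempol and vehicle groups to 24 hours to assess persistence.
4. Prepare homogenates in 2% SDS with protease inhibitors, and load about 50 µg per well. Because nitration affects many proteins, integrate the full lane and normalize it to GAPDH.
5. Verify the rise from healthy to diseased vehicle skin, then estimate the treatment effect separately at each time.

An early reduction justifies pursuing oxidant signaling, even if it has vanished by the next day. It does not prove that lower nitration causes the benefit, or that peroxynitrite is the nitrating agent. Other markers are no shortcut, since carbonyls may rise with disease without responding to tempol, and 4-hydroxynonenal adducts may not rise appreciably.

If no early reduction appears, examine further intervals before changing direction. The half-hour recommendation rests on sparse, semiquantitative evidence in males at 200 mg/kg, and the time of greatest suppression is unknown. A different regimen calls for a pilot with early, intermediate and pre-dose samples.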